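A vaccine protein fused to a self-assembling peptide can look like single molecules by light scattering, yet provoke far more antibody than the unfused protein. It possibly assembles weakly in tissue. A developer who insists on detectable particles discards it before immunization can reveal its worth.

Likewise, water laboratories confirm Legionella pneumophila by its need for cysteine and its clumping of antibody-coated beads. For unknown reasons, some true isolates fail both tests and need identifying by other means, such as PCR. In both fields, a definition drawn from typical specimens removes the exceptions unseen.

Consider a worked case.

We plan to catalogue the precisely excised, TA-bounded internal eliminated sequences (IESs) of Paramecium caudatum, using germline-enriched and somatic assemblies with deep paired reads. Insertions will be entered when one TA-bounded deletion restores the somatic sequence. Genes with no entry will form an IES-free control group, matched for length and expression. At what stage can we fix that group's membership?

Membership rests on absence from a filtered list, so any real class that the filter rejects will contaminate the controls. The single-deletion rule corresponds to the particle requirement, while reads offer the independent evidence that PCR supplies for water isolates.

The vulnerable class is known from how aligners behave. Two IESs separated by one or a few retained bases appear as one insertion. Cutting at the outermost TAs also removes the spacer and a retained TA, so both elements are generally rejected, and their gene may appear IES-free. Whether this affects many P. caudatum genes needs checking.

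Keep the rejects, and independently locate somatic positions where read alignments end in excess. Test rejects and read-only sites for two deletions, allowing spacers down to one base. Both parts must be TA-bounded, reach this species' minimum confident IES size, and together restore the somatic sequence exactly when removed. Since the procedure has not been benchmarked, confirm splits with reads across the spacer and outer junctions, and only then fix the control group.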